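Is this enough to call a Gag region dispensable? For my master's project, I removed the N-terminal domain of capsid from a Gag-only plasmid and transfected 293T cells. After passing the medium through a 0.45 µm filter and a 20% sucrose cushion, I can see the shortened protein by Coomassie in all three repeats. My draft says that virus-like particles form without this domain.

You need electron microscopy to say that. Assembly-defective Gag can give an equally bright band, probably because membrane scraps carrying it pass the filter and sediment. Repeats would just reproduce the effect.

Fix mutant, full-length and empty-vector cells about 48 hours after transfection and examine thin sections. Look for spherical buds and free shells roughly 100 nm wide. If your mutant shows only dense membrane patches, image the pellet as well. Until then, write that the protein is released in pelletable form and that particle formation is undetermined.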